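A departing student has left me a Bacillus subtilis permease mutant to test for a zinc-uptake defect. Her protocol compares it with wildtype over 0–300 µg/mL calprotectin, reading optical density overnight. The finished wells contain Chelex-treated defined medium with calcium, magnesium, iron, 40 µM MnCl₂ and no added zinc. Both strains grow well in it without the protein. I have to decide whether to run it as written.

Such comparisons can mislead when calprotectin exhausts manganese along with zinc, because both strains then stall together. Could that happen here? My highest dose binds 300 divided by 24, or 12.5 µM manganese, and the wells hold 40 µM. Plenty remains, so that cause is absent.

I will run her protocol unchanged, normalize each strain to its untreated wells, and follow any deficit with the usual zinc rescue and complementation. Calprotectin results vary among labs, so I will check the raw curves to see that these doses suit our strains.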